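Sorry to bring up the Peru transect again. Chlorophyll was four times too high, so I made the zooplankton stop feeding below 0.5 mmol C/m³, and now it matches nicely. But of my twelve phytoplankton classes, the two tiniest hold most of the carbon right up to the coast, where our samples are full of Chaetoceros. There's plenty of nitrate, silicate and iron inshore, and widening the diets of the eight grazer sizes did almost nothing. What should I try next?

Make the threshold rise with grazer size. My best bet is that a shared 0.5 overprotects the tiniest phytoplankton, which already compete best for nutrients. Wider diets or another shared value are unlikely to help.

Try T = 0.012·V^0.27 mmol C/m³, with grazer volume V in µm³. Sum each grazer's prey, weighted by preference, and let it feed only on the excess above T. Small grazers can then crop tiny cells while diatoms accumulate. Repeat with a coefficient of 0.025, keeping your current run as the control. The scaling is uncertain and can reduce grazer diversity.

If diatoms stay scarce, plot each grazer's biomass, alongside growth and losses per unit biomass for each phytoplankton class.

- If small grazers dwindle with little intake, try a smooth reduction in their feeding around 0.01 to 0.05 mmol C/m³.
- If they feed well but stay scarce, halve their mortality or the predation on them.
- If they are exactly zero, check the initial and restart files and reseed them.
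- If they are healthy, look at the diatoms. Slow growth suggests your size scaling penalizes them, so give them their own maximum rate, around 1.5 to 2.5 per day. Heavy losses call for less sinking or lower palatability, which is reasonable for spiny Chaetoceros chains.

Your fourfold fall in chlorophyll is plausible if the cutoff also protects small grazers from larger ones, so check that in the code. The match cannot validate composition, though.

Test changes singly in an inshore box model, then against group biomass along the transect. Get the composition right first, then revisit the total through carbon to chlorophyll ratios and top predator mortality.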